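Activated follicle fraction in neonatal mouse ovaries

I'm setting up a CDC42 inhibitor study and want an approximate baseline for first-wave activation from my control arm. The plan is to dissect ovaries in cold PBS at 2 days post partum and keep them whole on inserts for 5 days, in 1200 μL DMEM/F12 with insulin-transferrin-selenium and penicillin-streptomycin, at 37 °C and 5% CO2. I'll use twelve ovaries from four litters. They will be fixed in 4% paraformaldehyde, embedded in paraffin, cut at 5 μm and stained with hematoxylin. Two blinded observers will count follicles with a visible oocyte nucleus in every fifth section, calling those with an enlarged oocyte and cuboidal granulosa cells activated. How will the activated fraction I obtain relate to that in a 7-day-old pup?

My first question is whether five days without blood, serum or circulating hormones would change activation or survival. Insert culture relies on tissue small enough to be fed by diffusion and on development that is locally controlled. A day 2 mouse ovary fits both conditions: it is well under a millimetre across, and first-wave activation depends on local signals such as KIT ligand and PI3K, without needing gonadotropins. The wholesale activation seen in cultured human or bovine cortex involves cut tissue, whereas these ovaries stay whole. Insulin could nudge activation, and some oocytes will die, but loss also occurs in pups at this age. To spoil an approximate baseline, I would need substantial selective death or mass activation, and I expect neither with the ovaries at the air–medium interface.

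I also wonder about counting, which assumes that nuclei are equally likely to appear in a section. Growing oocytes have larger nuclei, so they are somewhat overrepresented, but the same happens in a pup's ovary scored this way.

I therefore expect your fraction to approximate that of a 7-day-old pup counted by the same method: a minority of activated follicles, mostly central, within a largely dormant pool. Their growth may lag slightly, but the control arm is a reasonable baseline as planned.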